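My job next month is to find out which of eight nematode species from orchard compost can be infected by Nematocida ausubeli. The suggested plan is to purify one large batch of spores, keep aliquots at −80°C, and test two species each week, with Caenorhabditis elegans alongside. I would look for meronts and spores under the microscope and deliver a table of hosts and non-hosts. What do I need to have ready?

Each entry in my table will come from one inoculum meeting one set of animals, so a blank reflects the spores as well as the worm. N. ausubeli that infects the barely susceptible Oscheius tipulae when fresh can fail to infect it after a month at −80°C, while still infecting essentially every C. elegans. My planned control could look perfect as I crossed off a real host.

Storage probably weakens the spores, although that contrast comes from separate assays, where host condition or effective dose could have differed. Fresh spores are not proven better side by side, but they are workable and my best bet.

So the main things I need are never frozen spores and a control that is hard to infect.

1. I will maintain live infected cultures and have uninfected L4 larvae or young adults ready on purification day, with two strains per species because strains can differ sharply.
2. I will count and plate the spores within two hours of extraction, splitting one preparation across all eight species.
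3. Each 6 cm plate of 20 animals will get 5 million spores in 100 µl of water, with two replicates per strain.
4. Every preparation will have spore-free plates, C. elegans, and O. tipulae as my least susceptible known host. If either positive control fails, I will examine host strain, dose and extraction method before trusting any blank.
5. I will score meronts and spores after 72 hours at 23°C and recheck negatives at 120 hours.
6. I will record storage history and infected and total counts. Zero among n independent animals gives a 95% upper bound of about 3/n, or 7.5% for 40 animals, for that inoculum.

My negative column will read "no infection detected under these conditions". I am replacing the weekly thaws with one survey on purification day.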